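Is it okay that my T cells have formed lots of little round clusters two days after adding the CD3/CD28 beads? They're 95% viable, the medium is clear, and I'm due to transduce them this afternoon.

Yes, that's just what you want at day two. Activated T cells become sticky and gather around the beads, so round clusters with 95% viability and clear medium point to a healthy culture. The cells should also look larger than when you started. Go ahead this afternoon, as 48 hours is a good time for either lentiviral or gammaretroviral transduction.

Just beforehand, pipette gently to break up the clusters, which gives you a more accurate count and even exposure to the vector. Take care not to count beads as cells. The beads can normally stay in unless your protocol says otherwise.

Aim for about 0.5 to 1 million cells per mL in fresh medium with your usual cytokines, such as 100 IU/mL IL-2. For lentivirus, an MOI of 3 to 5 is a reasonable start if you haven't already optimised it. For gammaretrovirus, use RetroNectin-coated plates. Keep one well untransduced for setting your flow gates later.

Expect the clusters to reform by tomorrow. Add fresh medium then, and check the density every day or two because growth is about to speed up. You can measure expression three to five days after transduction, removing the beads from that sample with a magnet before staining.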